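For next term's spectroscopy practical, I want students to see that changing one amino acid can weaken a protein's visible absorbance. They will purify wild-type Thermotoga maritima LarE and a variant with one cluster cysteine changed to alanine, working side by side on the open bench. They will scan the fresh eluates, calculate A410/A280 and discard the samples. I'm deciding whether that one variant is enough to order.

I should order the single variant and run the practical as designed. Straight after aerobic purification, it has about half the wild-type A410/A280, which is just the contrast I want the class to see.

When would one substitution let me down? That happens after anaerobic reconstitution, when a LarE single variant absorbs almost like wild type and gives about two-thirds of the coupled-assay signal. Someone using it as an inactive control would need to go on to the doubles and triple. My students will scan fresh eluates and throw them away, so their measurement comes at the stage where the defect is plain. Their conclusion is only that the substitution lowers absorbance, and the comparison shows that directly.

The handout needs just the ordinary precautions. Each pair should use the same purification steps for both proteins, bring them to 100 μM and scan immediately against buffer. I'll have them match the time spent in air, since wild type fades too.

Two constructs will do the job, so I'll order wild type and the one alanine variant.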